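An inducible plasmid lets a microbiologist ask whether a protein slows bacterial growth. Yet adding the inducer anhydrotetracycline at inoculation can, for unknown reasons, slow even E. coli carrying an empty plasmid. Beside that sluggish control, a harmful protein may look harmless.

Worm researchers use L-glucose, the unmetabolised mirror image of glucose, to control for osmotic effects. It can provoke the sugar response itself, leaving little difference to measure. In both cases, the reference has already moved the way the treatment should.

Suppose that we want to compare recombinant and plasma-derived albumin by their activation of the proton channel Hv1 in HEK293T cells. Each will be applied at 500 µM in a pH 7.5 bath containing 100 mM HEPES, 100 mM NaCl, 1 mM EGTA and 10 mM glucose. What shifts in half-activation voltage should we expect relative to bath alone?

Here too, the reference contains an additive assumed to do nothing to the outcome. If it produces the response first, the treatment gets credit only for the remainder. EGTA corresponds to the early inducer and the mirror-image sugar, although their mechanisms need have nothing in common. Expect almost no shift, and two good preparations wrongly judged inactive.

In these cells, 1 mM EGTA or EDTA alone moves activation by about −40 mV, and albumin adds nothing further, possibly because gating is saturated. Compare the preparations in a bath without chelator or added divalent ions, where active albumin gives about −45 mV. First record plain bath, albumin, EGTA and both together at matched pH. Since albumin could also remove inhibitory zinc, test the H140A mutant, which binds zinc poorly, and confirm association by FRET before attributing either shift to binding.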